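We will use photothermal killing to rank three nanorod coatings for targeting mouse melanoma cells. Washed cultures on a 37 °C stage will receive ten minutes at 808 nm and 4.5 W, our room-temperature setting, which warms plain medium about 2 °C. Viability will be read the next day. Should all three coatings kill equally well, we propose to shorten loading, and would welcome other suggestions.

Your exposure was chosen at one starting temperature and will be used at another. Cells that begin warmer have less room before heat injures them, and a reading from the surrounding liquid may understate what they experience. Here the stage uses up about 15 °C of that room, which is probably why light alone becomes damaging. Good and poor coatings could then look equally effective, and shorter loading would not remove that background killing.

Moving to 37 °C can lower the power that particle-free cells tolerate three- to fivefold, even though a thermal dose calculated from your 2 °C looks negligible. That range comes from one apparatus, but assume that 4.5 W is harmful. Before changing the loading, expose particle-free cells on the warm stage to 0, 0.5, 1, 1.5, 2 and 2.5 W. Measure metabolic signal and cell number at 24 hours, choose a power below the first decline, and rank the coatings there, with laser-only wells on each plate.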